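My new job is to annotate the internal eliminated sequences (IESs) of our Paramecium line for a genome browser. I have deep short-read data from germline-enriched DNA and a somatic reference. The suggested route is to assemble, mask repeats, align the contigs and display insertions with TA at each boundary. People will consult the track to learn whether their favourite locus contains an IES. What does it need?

Users will read an empty stretch as IES-free, yet I should expect this route to skip a few percent of sites. Some will be neighbours separated by only a base or a few, and others will be different forms altogether.

I need evidence that bypasses the contigs. I'll map reads to the somatic reference and pick positions where alignment ends exceed about 10% of average depth, away from scaffold ends and coverage spikes. I won't select on TA, which should turn up unprompted about 99% of the time.

Does the aligner present two neighbours as one insertion that the filter then discards? My guess is that it sometimes does, though assembly or masking could remove them first. I'll follow a few dozen uncalled sites stage by stage, adding simulated pairs and matched singles.

If I catch merged pairs being discarded, I'll test splitting them into two TA-bounded deletions of at least 26 bp that rebuild the somatic sequence exactly. For sites without contigs, I'll try reassembling locally.

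The first release will have two tracks: assembly calls and read-only candidates.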